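RP-HPLC can hide whey protein loss in transglutaminase-treated milk

Transglutaminase prefers casein, so when checking treated milk by reversed-phase HPLC (RP-HPLC), it is natural to read undiminished whey peaks as intact whey protein. Yet in pasteurized skim milk given Activa YG at 1–3 U/g protein for 30 minutes at 50 °C, the major whey monomer bands fade with dose on non-reducing SDS-PAGE, as do the casein bands. The enzyme preparation causes this loss, and the inactivation heating alone, 30 minutes at 63 °C, has a negligible effect.

The HPLC whey peaks can meanwhile grow, and with another RP-HPLC method some rise while others fall, although this peak behaviour is less certain than the fading bands. The enzyme cannot create whey protein, so do not quantify it from these areas. A likely but unproven explanation is that cross-linked proteins elute under the whey peaks, though other ingredients of the preparation could be responsible instead.

Confirm whey results by non-reducing SDS-PAGE on a 4–20% gradient gel with milk protein standards, rather than by a second RP-HPLC method. The gel reveals monomer loss that the peak areas can miss. A series of 0, 1, 2 and 3 U/g, incubated and heated identically, plus milk without the inactivation heating, separates the preparation's effect from that of heat. The result is qualitative, so if you need a percentage, try calibrated densitometry first.

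Before attributing either change to enzymatic cross-linking, run milk given the same dose of previously inactivated enzyme through both HPLC and the gel. Include a reducing gel, since disulfide aggregation can also fade bands on a non-reducing one.

For bulk whey protein transmission through a membrane, a workable method is to precipitate at pH 4.6, filter at 0.45 µm and measure filtrate protein as Dumas nitrogen × 6.38. Divide the permeate concentration by the retentate concentration. Don't assume this assay excludes enzyme-modified whey protein.

RP-HPLC remains appropriate for untreated milk and for following casein monomers, whose peaks fall with dose, proportionally most for κ-casein. Whether the whey problem extends to other enzyme preparations, incubation conditions or substrates, such as raw milk, high-heat milk or whey, isn't established. Whey proteins may escape modification under some conditions, even in skim milk, but start with the same gel there too.

When whey peaks hold steady or grow after transglutaminase treatment, do not report the whey proteins as preserved unless the gel agrees.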